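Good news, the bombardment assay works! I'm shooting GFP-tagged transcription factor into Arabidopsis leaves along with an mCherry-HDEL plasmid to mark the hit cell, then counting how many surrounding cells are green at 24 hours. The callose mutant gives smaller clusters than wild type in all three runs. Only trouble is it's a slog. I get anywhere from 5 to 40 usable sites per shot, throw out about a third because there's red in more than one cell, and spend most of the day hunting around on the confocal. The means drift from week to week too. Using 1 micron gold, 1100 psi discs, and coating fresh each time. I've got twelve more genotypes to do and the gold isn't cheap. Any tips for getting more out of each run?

Try halving the gold per shot, which saves money and should reduce adjacent hits.

- Coat one batch per day, keep it well suspended, and fix leaf age and shooting distance. Compare 900 psi once, for less damage.
- Shoot several genotypes together, rotating positions. Always include wild type and analyse with run as a block to handle drift.
- Tile at low magnification in red, mark positions, then revisit automatically. Aim for about 30 sites per genotype in each of three runs.
- Look closely at your rejects. ER rings in several cells suggest multiple hits. Faint, diffuse red in neighbouring nuclei suggests free mCherry moving from one hit, so discarding those could remove your best-connected sites. If so, keep them, or switch to H2B-mCherry, ideally on the GFP plasmid.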